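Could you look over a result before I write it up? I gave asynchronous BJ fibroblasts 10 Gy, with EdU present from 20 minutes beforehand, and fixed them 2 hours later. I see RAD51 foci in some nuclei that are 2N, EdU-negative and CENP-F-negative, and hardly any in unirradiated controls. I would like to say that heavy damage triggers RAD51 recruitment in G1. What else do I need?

Those nuclei are G1 now, but their mothers may have been irradiated in G2 or mitosis. Division can happen even within 2 hours of 10 Gy, and such daughters carry no EdU.

Repeat with sham and irradiated dishes, each given vehicle or 50 ng/mL nocodazole from 1 hour before irradiation until fixation. Keep your gates, exclude mitotic cells, and subtract the matching shams. Provided S/G2 cells still form foci in the drug, losing the G1 signal points to inherited damage. Persistence supports your claim, and a partial drop suggests both sources.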